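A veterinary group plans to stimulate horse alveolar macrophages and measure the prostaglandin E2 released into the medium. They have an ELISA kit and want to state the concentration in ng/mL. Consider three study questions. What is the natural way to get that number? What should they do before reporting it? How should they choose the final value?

1. Most people would trust the kit's standard curve. Yet one ELISA can notably exceed tandem mass spectrometry in Pam3CSK4-stimulated mouse marrow macrophage cultures. Results vary by lab, so horse samples need checking.

2. Measure split supernatants by ELISA and isotope-dilution liquid chromatography with tandem mass spectrometry. Neither has proven superior accuracy here, so include stimulated, indomethacin-treated cultures' medium with and without a verified PGE2 spike. Recalibrate and retest any method that misreads it.

3. Once both recover the spike, keep ELISA if the samples agree. If ELISA stays higher, report the mass spectrometry value.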